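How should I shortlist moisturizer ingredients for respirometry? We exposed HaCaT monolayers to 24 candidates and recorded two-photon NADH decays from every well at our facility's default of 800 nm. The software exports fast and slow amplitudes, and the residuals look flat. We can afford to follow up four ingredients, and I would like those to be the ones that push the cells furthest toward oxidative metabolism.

Ordinarily you would rank by slow fraction, taking it as bound NADH, but that could select ingredients that merely increase keratin. HaCaT cells are keratinocytes, and keratin shines into the NADH channel with a lifetime near 1.5 ns. The slow term absorbs it while the residuals stay flat. Mitochondrial masks are unreliable because the signals share pixels.

Your biggest problem is 800 nm. Keratin's contribution grows sharply from around 780 nm, so repeat the plate before spending your budget.

1. Plan on 720–750 nm excitation with detection around 450–470 nm.

2. Confirm that choice by stepping from 725 to 810 nm on solutions of NADH, keratin and both together. Do likewise for HaCaT cells and a keratin-free line. If only the HaCaT cells drift toward 1.5 ns, suspect keratin. Run the whole plate at one wavelength short of the drift.

3. Model each decay as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response. Don't expect an extra exponential to pull keratin out.

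4. Compare each ingredient with vehicle using distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This repeats better than the separate components, though keratin is still in it. Any a₁/a₂ you quote is only an apparent free-to-bound ratio.

5. Blot for keratin after treatment with your leading candidates. Favor those that lengthen τm while leaving keratin steady. Those that raise both are ambiguous.

6. If you can, knock down keratin 5 or 14, including a non-targeting control. A shorter τm suggests that keratin contributes even at your new setting.

Don't use the knockdown to rescale the old plate, because it may also disturb metabolism, pH or viscosity. Nobody knows what share of the slow amplitude keratin supplies in cells, so choose your four from the new images and let respirometry test them.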